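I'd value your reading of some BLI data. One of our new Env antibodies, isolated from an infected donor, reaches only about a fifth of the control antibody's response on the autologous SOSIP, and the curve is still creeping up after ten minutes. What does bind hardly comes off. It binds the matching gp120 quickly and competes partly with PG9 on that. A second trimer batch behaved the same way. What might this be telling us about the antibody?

My best bet is that it recognizes an epitope hidden on the closed trimer and binds only when the apex transiently opens. Fast gp120 binding shows the antibody works, while slow, nearly irreversible trimer binding suggests it traps a rare conformation. Partial PG9 competition would fit a V2 antibody, either CH58-like or one that needs the occluded-open state, where the protomers rotate outward but stay assembled. V3 is also possible. Such antibodies usually neutralize mainly tier 1 viruses.

Alternatively, it may bind a minority of trimers that are misfolded or differently glycosylated, which both batches could share. The continuing rise favors opening, but doesn't prove it. Use Fab to check the off-rate, since IgG avidity can make it look negligible.

To distinguish these, preincubate trimer with excess Fab for one hour and overnight at 25 and 37°C, alongside trimer alone, then run SEC and negative stain. Progressive binding with loss of PGT145 reactivity supports opening. A fixed bound fraction, with the remainder still unreactive after reisolation, indicates a subpopulation. Look for Fab on loose protomers too, which may mean it pulls trimers apart or simply cannot fit on closed ones.

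I would also run V2 and V3 peptide and V1V2 scaffold ELISAs, and test neutralization of tier 1 and autologous viruses, including N156 and N160 knockouts. The N156 glycan steadies the apex, so if it maps to V2 and neutralizes much better without that glycan, an N156Q version of your SOSIP may give you intact complexes. Check that mutant's PGT145 binding before purifying with it, and confirm trimers by EM before adding Fab. Good neutralization of the unmodified autologous virus would change my reading toward a slow-binding neutralizer or a glycan difference between SOSIP and virus.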